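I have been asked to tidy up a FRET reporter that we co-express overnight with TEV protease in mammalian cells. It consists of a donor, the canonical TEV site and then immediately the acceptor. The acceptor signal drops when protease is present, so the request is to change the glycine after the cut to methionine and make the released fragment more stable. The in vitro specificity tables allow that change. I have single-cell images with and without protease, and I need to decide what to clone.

If I simply make the swap, I could deliver a reporter that barely responds. The folded acceptor probably obstructs the site, which can stay mostly uncut even overnight. Methionine at P1′, just after the cut, could then nearly abolish cleavage.

I should first calculate FRET efficiency E per cell, correcting for bleed-through and direct acceptor excitation. The ratio R = E(with protease)/E(without protease) approximates the uncut fraction. If R is scattered and keeps falling as I add protease plasmid, I have no speed to spare.

My better option is to keep glycine and insert about ten residues of charged spacer, such as a FLAG epitope, before the acceptor. That can give almost complete cleavage while preserving the released fragment. I will compare old and new at one subsaturating dose, since saturation hides differences. I want R near zero, little scatter and a calibrated donor-to-acceptor ratio near one.

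The evidence for this fix is narrow, and I cannot say whether charge or distance matters more, so I will check it in our cells.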